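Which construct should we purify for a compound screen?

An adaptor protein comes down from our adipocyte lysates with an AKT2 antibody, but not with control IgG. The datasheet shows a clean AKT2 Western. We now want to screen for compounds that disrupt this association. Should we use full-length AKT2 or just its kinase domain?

Best answer: First confirm that AKT2 is the right protein. An antibody that distinguishes denatured isoforms can still precipitate native AKT1 or AKT3 with their partners, leaving IgG clean.

Run identical pulldowns from wild-type and AKT2-knockout cells, blotting input, IgG and IP for the adaptor and each isoform. If the adaptor and other isoforms remain in knockout input but are absent from its IP, recovery depends on AKT2, and I would start by testing direct binding with full-length protein. If adaptor and another isoform still precipitate, resolve the assignment with a knockout-IP-validated antibody before screening.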